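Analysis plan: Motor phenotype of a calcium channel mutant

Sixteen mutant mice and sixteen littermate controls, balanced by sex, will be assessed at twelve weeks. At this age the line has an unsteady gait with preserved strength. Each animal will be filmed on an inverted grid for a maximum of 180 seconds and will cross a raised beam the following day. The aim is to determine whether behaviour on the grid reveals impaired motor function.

The primary measure will be the number of hindlimb releases, defined as hindpaws leaving the grid while forepaw hold continues. We predict higher counts in controls, because able climbers can forgo support that ataxic animals appear to need. Releases will never be summed with errors, as this could invert the genotype ranking.

A masked observer will also record the frequency and total duration of immobility, both expected to rise with impairment. Because pauses are typically brief, a threshold near 1 s will be tried on coded pilot footage and locked before scoring. Evident missed grasps and grip losses ending in falls will be tabulated separately. Forelimb releases will carry no directional prediction.

Unequal hang times will be handled by dividing counts and immobile time by hanging duration. Latency and the proportion reaching 180 s will be reported, but similar values near the limit will not be taken as normal function.

Given the sparse evidence, each direction will be checked by within-genotype Spearman correlation with beam performance. Releases associated with poorer crossings or early falls will be reconsidered as failures. Fatigue and reduced exploration will remain alternative explanations.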